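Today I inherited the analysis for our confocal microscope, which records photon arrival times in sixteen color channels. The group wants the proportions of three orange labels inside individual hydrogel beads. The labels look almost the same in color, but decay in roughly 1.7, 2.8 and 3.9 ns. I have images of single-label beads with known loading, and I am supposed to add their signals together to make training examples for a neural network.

One scale factor per bead would let the network depend on tiny color differences that real mixed beads may not reproduce. The resulting bias could be large, yet invisible in synthetic validation. So I will sum the concentration-scaled references first, exclude a fixed set of dim, noisy detector channels, and divide each remaining decay by its own peak. Measured beads get identical treatment, leaving decay shape as the cue. Since I cannot assume this works on our microscope, I will test both scalings on beads with known mixed loadings.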